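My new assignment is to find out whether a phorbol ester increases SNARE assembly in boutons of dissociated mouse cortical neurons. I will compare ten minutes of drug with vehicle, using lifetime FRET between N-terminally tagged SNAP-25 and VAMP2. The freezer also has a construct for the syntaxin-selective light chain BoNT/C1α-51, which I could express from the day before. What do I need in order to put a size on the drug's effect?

Most people would silence some coverslips with the light chain and call those boutons zero. Here that would cost me nearly half the starting signal, because cleavage only lowers bouton binding from about 30–35% to about 12–16%. Any fold increase would come out inflated.

I therefore need donor-only boutons for my zero, with drug and with vehicle. The paired-tag coverslips will get drug or vehicle, each with and without light chain, at matched, near-endogenous acceptor expression. My effect is the drug bound fraction minus the vehicle bound fraction in toxin-free boutons, each measured above donor-only.

The shafts will tell me whether cleavage worked. They should drop to the donor-only level, and I will troubleshoot if they do not. Should they be low to begin with, I will stain for syntaxin.

If the drug raises FRET in silenced boutons too, I cannot claim more release-ready vesicles or more binary complexes from that. I will plot those values separately as toxin-resistant FRET and size the main effect against donor-only.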